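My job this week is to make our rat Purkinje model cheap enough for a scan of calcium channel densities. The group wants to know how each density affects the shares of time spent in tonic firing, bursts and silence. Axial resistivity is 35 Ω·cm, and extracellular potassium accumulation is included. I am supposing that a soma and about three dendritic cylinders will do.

A rushed scan would show no tonic phase at baseline, and I might blame the channels when the collapse itself removes it. Extra dendritic load won't recover it. I need a long, thin, active coupler after the soma, plus a potassium refit.

I'll merge branches into three cylinders of radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ. The coupler gets dendritic properties, with smooth-dendrite capacitance there and in the next cylinder, and spiny capacitance beyond.

Length deserves most of my attention. The usual start, 400 µm by 3 µm in diameter, is for 250 Ω·cm. A two-compartment version needs roughly twice as much dendrite at 35 Ω·cm as at 250, so I expect to go longer. I'll lengthen if tonic firing is absent and try both directions if bursts are.

Each resizing changes C, the original dendritic area over the reduced area including the coupler. That factor multiplies dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities.

Then I'll fit potassium accumulation to the full model's tonic duration, first trying its coefficient divided by C. I'll launch the scan once all three phases and the pump-block response agree qualitatively.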